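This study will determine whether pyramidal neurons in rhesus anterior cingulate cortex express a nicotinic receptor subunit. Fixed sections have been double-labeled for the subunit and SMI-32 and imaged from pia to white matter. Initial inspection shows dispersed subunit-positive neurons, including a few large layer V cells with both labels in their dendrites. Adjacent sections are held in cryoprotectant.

The conventional analysis scores SMI-32 overlap as pyramidal expression, but this antibody also marks some large multipolar neurons that are probably interneurons. Although most SMI-32 cells are pyramidal, the exceptions could make up our whole double-labeled subset. Their frequency is unknown, so no pyramidal designation, however provisional, will precede two tests.

First, double-labeled dendrites will be traced to their somata. A pyramidal soma with a dominant apical dendrite toward the pia will count as pyramidal morphology, and several comparable radiating dendrites as multipolar. Isolated processes will remain unclassified.

Second, adjacent sections will be labeled for the subunit and neurogranin under the original subunit staining conditions. Any necessary antibody change will require confirmation that the large cells remain visible.

We will conclude pyramidal expression only if morphology and neurogranin overlap both support it. Multipolar morphology without overlap will be reported as "multipolar neurons, probably interneurons," and discordant findings as unresolved. The term "GABAergic" will require direct labeling, such as GAD67, whose absence from a soma will be considered inconclusive.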